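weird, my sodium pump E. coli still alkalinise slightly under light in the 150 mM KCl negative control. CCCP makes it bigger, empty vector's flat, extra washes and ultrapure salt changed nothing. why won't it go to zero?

It's probably real pumping. Enhancement by CCCP means protons are following a voltage generated by another ion. With washes and purer salt making no difference, my bet is slight potassium transport. Even wild-type KR2 can pump potassium weakly, so 150 mM KCl isn't a safe zero. The evidence is mixed, though, and KR2 cells often acidify in KCl instead, so check it for your pump. The other suspect is sodium retained inside the cells or introduced by NaOH.

Compare KCl with 150 mM choline or NMDG chloride at the same pH and residual sodium, with CCCP throughout and no NaOH. Extra signal in KCl points to potassium, especially if it grows as you swap in more. Soak the cells in each salt first, since the pump draws from the cytoplasm, where E. coli retains plenty of potassium. If it persists in both, deplete internal sodium by soaking the cells in KCl overnight at 4°C, or grow them in low-sodium medium.

If it survives that, it's probably potassium. Report its initial slope relative to NaCl and use a dead mutant as your zero.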